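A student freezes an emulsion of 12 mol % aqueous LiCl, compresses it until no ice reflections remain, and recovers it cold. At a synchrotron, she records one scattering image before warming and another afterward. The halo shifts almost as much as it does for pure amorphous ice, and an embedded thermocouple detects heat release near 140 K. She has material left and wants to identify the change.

Such data arise either when one amorphous form converts into another or when a solute-dominated glass softens and gradually sheds its densification.

Question 1: Why is the resemblance to water insufficient?

Answer: Both processes release heat and move the halo at almost the same temperature, so end states permit only a provisional assignment based on composition.

Question 2: Which measurement best separates them?

Answer: She should pressure-anneal the glass and scan it in a calorimeter just through the exotherm, avoiding crystallization. She then anneals near 128 K for 30 minutes, cools, and rescans. A separate first-scan glass transition near 120 K supports polyamorphism. One large transition near 140 K in both scans, like a concentrated solution's, indicates relaxation.

Question 3: Would a large 140 K step in the rescan settle it?

Answer: No, because polyamorphic samples made from frozen solutions can show that too. The lower transition must be missing from the first scan. Findings differ between laboratories, so she should verify her assignment with images every 2 K, seeking coexisting halos or smooth drift. Broad halos can hide coexistence, so calorimetry must agree.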